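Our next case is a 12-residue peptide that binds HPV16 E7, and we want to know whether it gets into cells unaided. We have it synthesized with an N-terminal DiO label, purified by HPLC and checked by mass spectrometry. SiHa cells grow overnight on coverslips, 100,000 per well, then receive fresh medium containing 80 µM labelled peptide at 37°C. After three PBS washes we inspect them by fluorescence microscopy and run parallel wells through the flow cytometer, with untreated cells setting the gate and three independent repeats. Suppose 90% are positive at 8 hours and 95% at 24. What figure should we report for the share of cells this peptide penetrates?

We first have to ask what makes the cells glow. DiO is a membrane stain whose two long alkyl chains lodge in bilayers and resist PBS washing. At 80 µM for hours, it could anchor even a non-penetrating peptide to nearly every cell, and membrane turnover would then carry it into endosomes. HPLC removes free dye but leaves this anchor attached, and untreated cells cannot control for it. We would need to repeat with a small hydrophilic label, dye-only and scrambled-peptide controls, surface quenching and live confocal imaging. For now, we can report 90% and 95% as having cell-associated fluorescence, but we have no figure for unaided penetration.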